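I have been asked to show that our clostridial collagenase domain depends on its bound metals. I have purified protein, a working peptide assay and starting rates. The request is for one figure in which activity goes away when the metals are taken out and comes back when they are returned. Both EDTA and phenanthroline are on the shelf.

I am tempted by phenanthroline because it spares calcium, but I need reversibility. After a night in it, the collagenase T peptidase domain regains nothing from zinc, calcium or both. After EDTA, it recovers with the pair. So I'll use 10 mM EDTA overnight, desalt, and compare no metal, 10 µM zinc, 10 mM calcium and both. I should expect a few-fold rise from a clearly active baseline. Other groups' experience is mixed, so first I'll pilot both chelators, judging recovery against mock-treated protein given both metals.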